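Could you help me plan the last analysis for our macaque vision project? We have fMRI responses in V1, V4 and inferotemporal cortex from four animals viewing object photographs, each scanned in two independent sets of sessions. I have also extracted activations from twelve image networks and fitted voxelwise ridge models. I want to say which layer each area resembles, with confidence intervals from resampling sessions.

Your intervals will miss any uncertainty that comes from choosing regression, which can downweight features that cortex lacks. Representational similarity analysis (RSA) penalizes those features. In human auditory fMRI, both can be highly repeatable while selecting different layers. That evidence is narrow, so measure the gap in your monkeys.

1. Add RSA. For every photograph pair, calculate one minus the Pearson correlation between patterns, in each layer and each animal's area. Select layers by Spearman correlation with the area's dissimilarities, and evaluate them on withheld photographs.
2. Retain networks that outpredict a baseline such as Gabor filters. Express winners as (index − 1)/(number of layers − 1), averaged over animals.
3. Make the decisive comparison. Across network-area pairs, correlate these depths between metrics, then between your session sets within each metric. Weak replication signals noise. Strong replication with much weaker agreement between metrics signals a difference that extra scanning is unlikely to remove.
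4. Test area differences under each metric with paired signed-rank tests across networks, and confirm that permuting weights within layers abolishes the ordering.
5. Conclude only what holds both ways, which might be the areas' order alone.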